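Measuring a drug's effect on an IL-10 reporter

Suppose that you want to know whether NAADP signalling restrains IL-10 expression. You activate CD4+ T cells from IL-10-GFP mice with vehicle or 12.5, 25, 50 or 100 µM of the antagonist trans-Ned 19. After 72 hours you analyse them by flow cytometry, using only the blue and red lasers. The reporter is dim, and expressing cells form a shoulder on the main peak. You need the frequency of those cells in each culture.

The customary gate, drawn once on a vehicle control, assumes that treatment leaves background unchanged. Trans-Ned 19, however, is fluorescent. Although it is excited at about 350–365 nm, it can contribute to the GFP channel with no UV laser running. Negative cells then drift across the gate as the dose rises, and they do so in every replicate. For a normally distributed population, a shift of one standard deviation turns 0.5% false positives into about 6%, enough to mislead with a dim reporter.

The remedy is to give every concentration its own negative control and its own gate.

1. Treat cells that lack GFP with vehicle and each of the four concentrations. Keep activation, exposure, washing and instrument settings the same as for the reporter cells.
2. Leave the UV laser and its channels unused, and inspect all other detectors for compound signal.
3. Find the 99.5th percentile of the GFP-channel signal in each negative sample.
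4. Use that value as the cutoff only for reporter cells at the same concentration.
5. If you report brightness, subtract the corresponding negative median on a linear scale, because the compound brightens expressing cells as well.

To check the result, apply the vehicle gate to each treated negative sample and call the fraction above it f. If f climbs as much as the reporter frequency does, background could account for the whole effect. Assuming true positives exceed the gate, their fraction is approximately (observed − f)/(1 − f), where observed is the vehicle-gated reporter fraction. This should be close to the dose-matched answer.

The evidence for this interference comes from a single laboratory, and there is no general correction factor. If your treated negatives do not move, a common gate is adequate. If you have no such controls, regard a modest rise as unresolved and repeat the experiment.

Verify a surviving effect by IL-10 ELISA and with another antagonist, such as BZ194 at roughly tenfold higher concentrations. Measure proliferation as well. Expect partial inhibition at 50 µM and a block at 100 µM, so these cultures are not interchangeable.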